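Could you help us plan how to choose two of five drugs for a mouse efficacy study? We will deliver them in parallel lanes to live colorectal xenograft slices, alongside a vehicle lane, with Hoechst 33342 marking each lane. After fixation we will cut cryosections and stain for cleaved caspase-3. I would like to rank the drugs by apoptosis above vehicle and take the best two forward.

Your ranking depends on assigning each patch of apoptosis to the correct lane, so photograph the Hoechst while the sections are still dry. Hydration spreads it to all nuclei, even in fixed tissue, and images taken only after immunostaining will have lost the lanes.

1. Include 16 µM Hoechst in every lane, vehicle too, during the last 2 hours. Record the lane order and slice orientation.
2. Fix, cryoprotect and take serial 14 µm sections across the lanes.
3. Capture the bands and tissue outline without buffer or mountant.
4. Stain for cleaved caspase-3 and register each image to its dry counterpart by tissue shape. Using apoptotic patches as landmarks would bias the ranking.
5. Score equal windows centered on the dry bands, and subtract the vehicle value from the same slice.

This registration is usable, but its accuracy has not been established, so see whether small window shifts reorder close candidates. Average the corrected scores within each tumor, and advance the two drugs that rank highest across tumors.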